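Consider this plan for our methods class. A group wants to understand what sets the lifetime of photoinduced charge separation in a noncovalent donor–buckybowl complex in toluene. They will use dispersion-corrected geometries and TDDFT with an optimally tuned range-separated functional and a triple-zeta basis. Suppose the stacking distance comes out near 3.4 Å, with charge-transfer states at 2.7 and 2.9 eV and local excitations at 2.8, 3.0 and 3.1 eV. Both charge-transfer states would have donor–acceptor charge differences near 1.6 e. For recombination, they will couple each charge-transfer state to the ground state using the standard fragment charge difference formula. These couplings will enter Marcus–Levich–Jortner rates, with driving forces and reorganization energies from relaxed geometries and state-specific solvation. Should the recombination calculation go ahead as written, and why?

The standard fragment charge difference formula assumes that two adiabatic states are mixtures of just two diabatic states, here the neutral ground state and a pure charge-transfer state. Whether it applies depends on what else those states contain.

Several familiar concerns are already addressed. Tuned range separation treats the usual underestimation of charge-transfer energies, dispersion correction gives a sensible 3.4 Å contact, and a triple-zeta basis should be adequate. Marcus–Levich–Jortner theory includes the vibrational tunnelling needed for recombination that probably lies in the inverted region.

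The charge differences are less reassuring. Transferring one whole electron makes the donor +1 and the acceptor −1, a difference of 2 e. With a nearly neutral ground state, 1.6 e implies roughly 1.6/2 = 80% charge-transfer character. Local excitations are the likely remainder, since each charge-transfer state has one very close by: 2.8 − 2.7 = 0.1 eV and 3.0 − 2.9 = 0.1 eV.

The large gap to the ground state might seem to make this harmless, but it does nothing to prevent mixing among excited states. Rotating only the ground state and one mixed state cannot remove the local component, whose transition density then contaminates the coupling, although reported results disagree on how much this matters across a large gap. The error could have either sign, and the rate depends on the coupling squared. Relaxation and solvation might separate the states, but weakly polar toluene cannot be relied upon to do so, and better energies do not repair couplings taken from mixed states.

The calculation should therefore go ahead with the coupling step changed to a multistate fragment charge difference treatment, including the ground state, both charge-transfer states and all three local excitations. The resulting charge-transfer states should approach 2 e, and their couplings should be checked for stability when a few higher states are added. The case for this change is strong, although the size and direction of the lifetime correction remain uncertain.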